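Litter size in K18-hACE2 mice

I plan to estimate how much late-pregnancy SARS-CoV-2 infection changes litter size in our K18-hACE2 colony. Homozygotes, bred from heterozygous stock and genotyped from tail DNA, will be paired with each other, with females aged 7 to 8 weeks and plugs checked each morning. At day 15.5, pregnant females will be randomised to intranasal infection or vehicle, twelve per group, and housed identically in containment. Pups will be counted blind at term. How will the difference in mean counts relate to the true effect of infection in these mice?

Let's start with what a pup count measures: implantations, minus fetal losses, minus any pups eaten before we look. Implantation is long finished by day 15.5, so infection can act only through late losses. If it does nothing, we expect equal means apart from chance.

Could homozygosity reduce fertility or fetal survival? It might, but both arms share the genotype and we randomise after pregnancy is established. A lower baseline therefore cannot create a difference. Any influence of genotype on susceptibility is part of the true effect in these mice, although it limits extrapolation to others.

Could maternal illness hide pups from us? Term comes roughly three to four days after inoculation, whereas these mice usually reach humane endpoints around days five to seven, so we should obtain counts from essentially all dams. Counting promptly, with live and dead pups recorded separately, leaves little room for cannibalism to mimic fetal loss.

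We can therefore treat the difference in means as an unbiased estimate of the effect of day 15.5 infection in this homozygous colony. Assuming a standard deviation of roughly two pups, twelve dams per group gives a 95% interval of about ±1.7 pups, so small effects could go undetected.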